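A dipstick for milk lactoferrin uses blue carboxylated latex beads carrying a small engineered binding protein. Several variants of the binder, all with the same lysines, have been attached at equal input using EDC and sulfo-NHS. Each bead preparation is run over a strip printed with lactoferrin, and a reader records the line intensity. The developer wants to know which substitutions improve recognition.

Start with what makes a line. A bead stops when its accessible binders engage the printed target. Their number is roughly

N = P × y × f,

where P is molecules offered per bead, y is the fraction attached, and f is the fraction of those left able to bind. Intensity depends on both N and affinity, so ranking binders requires comparable N.

Equal input fixes only P. Conserving lysines fixes the possible anchors, but other substitutions probably alter their reactivity or the protein's approach to a negative surface. Either y or f can therefore collapse while affinity stays intact. Measuring bound protein corrects only for y.

It follows that both factors should be set by a shared handle. Add the same Avi-tag far from each binding face, biotinylate with BirA, remove free biotin, and verify near-complete labeling. Titrate onto one streptavidin bead lot, then compare equal molar loadings no higher than the signal maximum, including strips with blocker alone.

The readout still reflects avidity. This mechanism is inferred from limited liposome evidence, so check surprising latex results by SPR with uncoupled binder.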